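Mitochondria light up when a neuron is stained with fluorescent DNase I, although the probe is meant to show unpolymerised actin. Regions packed with them therefore probably look richer in free actin than they are. Any readout that responds to several things can stay positive where its intended target is scarce or absent.

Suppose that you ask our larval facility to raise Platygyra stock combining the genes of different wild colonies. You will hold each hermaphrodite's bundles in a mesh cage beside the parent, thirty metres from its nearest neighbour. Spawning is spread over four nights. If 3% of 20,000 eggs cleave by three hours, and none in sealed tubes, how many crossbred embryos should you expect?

Cleavage is another readout with more than one trigger, so it can promise more than it delivers. Crossbred embryos are your free actin, and selfed embryos your mitochondria, adding to the same signal. With distant neighbours that may spawn on other nights, you could stock a nursery with supposed crosses that each have one parent.

Expect anything from none to about 600. A microscopist can estimate the stray signal by washing soluble actin out of sister cells, but your sealed tubes provide no dependable equivalent. A yield this low can be entirely selfed while they remain negative. Why is unsettled, though colonies may differ in self-compatibility and selfing can lag by hours.

We label batches as crossbred only after genotyping. Please keep families separate, score cages and tubes again at six hours, and isolate embryos by the four-cell stage. Bring tissue from each donor and its gravid neighbours. We will sample larvae at about 36 hours and assign paternity from several hundred SNPs, listing the mother among the candidates.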